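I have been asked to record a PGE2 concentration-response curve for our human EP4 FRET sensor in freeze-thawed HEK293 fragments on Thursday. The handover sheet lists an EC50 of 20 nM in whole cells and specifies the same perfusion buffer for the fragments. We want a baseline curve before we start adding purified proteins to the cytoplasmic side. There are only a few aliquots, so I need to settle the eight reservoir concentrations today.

I should plan around 200 to 600 nM, roughly 10 to 30 times the whole-cell value. Reusing 20 nM is tempting because the sensor has no amplification and the buffer matches. But EP4 affinity itself often falls when cells are fragmented, so I could spend every aliquot without seeing a plateau.

My reservoirs will hold 6, 20, 60, 200 and 600 nM, then 2, 6 and 20 µM, once I have checked solubility. That still brackets 20 nM if nothing moves.

On the first sample I will apply 200 nM, followed by a saturating dose. Taking f as the first response divided by the maximum, and assuming a Hill slope of one, I get EC50 = 200 nM × (1 − f)/f. I can adjust the reservoirs from there.

Other groups do not consistently see this loss, so I will check it against whole cells that day. I will inspect raw baselines and amplitudes, normalize only after both curves saturate, and record each EC50 under its own preparation.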